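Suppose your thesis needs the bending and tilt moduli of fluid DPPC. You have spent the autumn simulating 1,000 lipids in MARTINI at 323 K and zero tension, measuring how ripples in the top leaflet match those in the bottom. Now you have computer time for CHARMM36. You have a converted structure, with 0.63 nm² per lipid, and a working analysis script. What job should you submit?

Submit a bigger one, and let me show you why. The leaflets ripple together only below a wavevector we call qd. MARTINI gave you room up to about 1.1 inverse nanometers. CHARMM36 gives you about 0.82, and you fit only below nine-tenths of that, or 0.74.

Your box side is √(1,000 × 0.63/2), about 17.7 nanometers. Put integers into q = (2π/L)√(i² + j²), and you get 0.35, 0.50 and 0.71 before you hit the limit. Now look at what you must fit:

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Here C(q) = Re⟨h₊(q)h₋(q)*⟩ is the cross-spectrum of the phosphorus surfaces. Bending stiffness κ, tilt stiffness κθ and qd must all float. That is three unknowns with three points, and you need at least four. Run for a year and you will still have three.

So build about 1,800 lipids, and budget a microsecond or more if you hope for 5% precision. That size is only lightly tested, so count your points again once you have fitted your own qd.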